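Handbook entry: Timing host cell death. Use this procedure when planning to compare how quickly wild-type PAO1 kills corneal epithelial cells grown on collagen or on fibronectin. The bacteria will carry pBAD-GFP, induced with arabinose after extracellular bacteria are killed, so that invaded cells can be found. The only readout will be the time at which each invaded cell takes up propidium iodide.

Arabinose-induced GFP is the usual label, and its weakness appears in experiments on secretion or bacterial location. PAO1 labeled this way secretes less effector in broth and shows cytoplasmic spread less often than PAO1 carrying a type III secretion reporter. This assay measures only wild-type killing, which runs at a similar rate with either label.

1. Infect cells on both coatings at a multiplicity of 10, so that they receive equal challenges.
2. At 3 hours, change to medium with 200 µg/mL amikacin to kill extracellular bacteria and 0.8 µg/mL propidium iodide to mark dead host cells.
3. At 3.5 to 3.75 hours, bring all wells to 1% arabinose to light up the surviving intracellular bacteria.
4. Image hourly from 4 to 20 hours, so that each death can be placed within an hour.
5. Score invaded cells only, because uninvaded neighbors would dilute the rate.

Keep pBAD-GFP for this assay and compare the two survival curves directly.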